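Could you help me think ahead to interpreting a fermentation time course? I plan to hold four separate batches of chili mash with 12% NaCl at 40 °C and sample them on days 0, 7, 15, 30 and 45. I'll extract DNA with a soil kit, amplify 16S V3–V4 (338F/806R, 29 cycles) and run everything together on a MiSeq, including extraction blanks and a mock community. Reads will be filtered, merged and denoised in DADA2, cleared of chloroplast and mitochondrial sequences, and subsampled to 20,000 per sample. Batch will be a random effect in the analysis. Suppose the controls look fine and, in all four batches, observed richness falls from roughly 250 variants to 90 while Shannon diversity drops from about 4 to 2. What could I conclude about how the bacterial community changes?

Your readout is each variant's share of the amplifiable 16S DNA, so the question is what could shift those shares that far.

One worry is that 20,000 reads miss too much. A variant at 0.05% should give about ten reads, and you would have far more reads than variants. Some rare types will escape, but they contribute little to Shannon diversity. Assuming natural logs, your decline corresponds to going from about 55 equally common variants to about seven, which undersampling at equal depth cannot plausibly produce. Chili plastid DNA could consume many early reads, but you remove those before subsampling, so it only matters if samples fall short of 20,000.

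DNA from dead cells also gives a signal. If nothing grew and that DNA persisted or decayed evenly, the profile would stay roughly flat. Decay alone would have to strongly spare a few taxa in every batch. That could contribute, but selective growth in warm, salty mash is the likelier driver, and clean blanks argue against contaminants taking over a dwindling template.

Finally, a bloom can hide taxa that are still there. If a few organisms raised total 16S copies a hundredfold, an unchanged variant initially at 0.1% would drop from about 20 reads to usually none. That could explain much of the fall in observed richness, although it would itself be a real shift in dominance.

You could conclude that the community reproducibly becomes less diverse and dominated by a few types, most likely through selection for organisms that tolerate the salt, warmth and any developing acidity. Report fewer variants detected at equal depth, without claiming that 160 died out. The identities of the rising taxa and the intermediate days will describe the succession, and bacterial qPCR that excludes plant organelles would be needed only to establish absolute growth or decline.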